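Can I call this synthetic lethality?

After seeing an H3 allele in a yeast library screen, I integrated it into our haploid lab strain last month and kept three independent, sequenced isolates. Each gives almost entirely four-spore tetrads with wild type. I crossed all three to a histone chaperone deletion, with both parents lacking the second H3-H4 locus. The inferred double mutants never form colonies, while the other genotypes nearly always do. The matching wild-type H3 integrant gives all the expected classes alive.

A quick reading of dead spores can mistake a triploid meiosis for a genetic interaction. That happens when a stock taken directly from a histone library has become diploid. It still mates and shows the right markers, but many spores from the cross die irrespective of genotype. An unnoticed secondary mutation in such a stock can also mislead you.

Your parents, however, are fresh, independent integrants in your own haploid, and their healthy tetrads with wild type show that ploidy is not the problem. There is no reason to rebuild them or delay for flow cytometry.

Go ahead with ordinary tetrad analysis. Infer each dead spore's genotype from its living sisters, assuming 2:2 segregation. Parental ditypes should have four living spores, tetratypes three, and nonparental ditypes two. For unlinked genes, expect about a quarter of all spores to die. Tabulate viability by genotype for each isolate and for the control cross.

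The pattern you describe supports synthetic lethality. Report it that way, stating the strain background, medium and temperature.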